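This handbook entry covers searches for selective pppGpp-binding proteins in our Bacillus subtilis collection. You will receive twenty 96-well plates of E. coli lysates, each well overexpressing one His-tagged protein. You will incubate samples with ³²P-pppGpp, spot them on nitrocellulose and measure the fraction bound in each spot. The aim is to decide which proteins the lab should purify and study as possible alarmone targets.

A single plain screen can dismiss a real target that would rank highly with GTP present. This gain is known for only one protein, and whether it reflects lower background or run-to-run variation is unsettled.

1. Screen every plate with and without 100 µM unlabeled GTP, since testing only hits cannot recover near misses.
2. Calculate Z = (fraction bound − plate mean)/plate SD separately for each condition, as backgrounds may differ.
3. Advance wells above 2.5 in either pass, because many hits vanish with GTP and others may appear.
4. Confirm candidates with purified protein, because lysates contain other binders.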